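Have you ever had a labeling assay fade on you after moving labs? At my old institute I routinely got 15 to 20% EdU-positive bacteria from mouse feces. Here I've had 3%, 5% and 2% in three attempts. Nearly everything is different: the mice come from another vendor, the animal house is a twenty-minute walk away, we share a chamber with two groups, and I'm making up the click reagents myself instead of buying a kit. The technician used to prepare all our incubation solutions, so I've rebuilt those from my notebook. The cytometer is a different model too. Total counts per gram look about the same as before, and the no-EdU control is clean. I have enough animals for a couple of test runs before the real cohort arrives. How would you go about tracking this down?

My first suspect is the rebuilt solutions, since notebooks often omit steps such as adding broth, adding fresh cysteine or pre-reducing. Mouse fecal bacteria may barely label in diluted fecal supernatant alone, probably because it can't support replication. Next come oxygen from the walk or shared chamber, then the homemade click mix. Total counts won't reveal any of these.

Get the technician's exact recipe, including nutrients, pre-reduce for 48 hours, and check the chamber with resazurin.

In run one, split pooled pellets between your usual transport and an anaerobic jar, then incubate each in your current solution, the technician's, and yours mixed 1:1 with reduced BHI broth. Click everything with both a borrowed kit and your mix, using fresh ascorbate. Whichever change restores labeling is your fix. Include fixed, EdU-labeled E. coli, since dim staining even with the kit points to the cytometer settings.

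Use run two to confirm. If only the fecal samples stay low, even with broth, the new mice may simply have a lower labeled fraction.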